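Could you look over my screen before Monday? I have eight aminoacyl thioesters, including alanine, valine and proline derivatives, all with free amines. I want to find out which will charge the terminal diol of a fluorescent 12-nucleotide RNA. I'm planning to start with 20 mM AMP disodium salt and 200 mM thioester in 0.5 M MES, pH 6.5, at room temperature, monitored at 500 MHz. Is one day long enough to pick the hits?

Allow at least a day, but first swap the AMP for unprotected adenosine. AMP invites false negatives because its monoester phosphate sharply lowers reactivity, most likely by making the diol less acidic. Your oligo's final residue has a singly charged diester, which behaves much like having no phosphate there. Adenosine's exposed 5′-OH will take up very little amino acid.

1. Keep your buffer and concentrations. If adenosine won't stay dissolved, work at 2 mM rather than going back to AMP.
2. Integrate H1′ and report the 2′-, 3′- and bis-esters together as a share of all nucleoside species. Alanine should land near 20–25%.
3. Add 2′-deoxyadenosine and 2′,3′-dideoxyadenosine controls, which should scarcely react. Keep one AMP sample as well, since not every lab sees the same pattern and you should check yours.
4. Retest hits, including near ties, on your oligo annealed to its complement to suppress internal acylation.
5. Resolve the products on a cold denaturing gel at about pH 5. A duplex with the fluorescent strand 3′-phosphorylated should be essentially blank for product.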